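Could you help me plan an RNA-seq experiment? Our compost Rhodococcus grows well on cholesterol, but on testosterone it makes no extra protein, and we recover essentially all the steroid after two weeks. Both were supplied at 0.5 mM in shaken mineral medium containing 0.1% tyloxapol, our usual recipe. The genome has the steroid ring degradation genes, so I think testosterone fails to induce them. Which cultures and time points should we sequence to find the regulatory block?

Hold off on sequencing until you have tried testosterone with no carrier and with methyl-β-cyclodextrin. So far, you know only that it fails with tyloxapol. The cholesterol culture seems to vouch for your recipe, especially as testosterone is more soluble, but one strain can need different delivery for different steroids. The carriers are not interchangeable. This has been documented in few strains and the mechanism is unsettled, so test yours directly.

First, find carrier levels that your strain tolerates on a familiar substrate. Try 0.5–1.5% cyclodextrin. Your tyloxapol is already within the usual 0.05–0.5% range.

Next, set up replicate cultures with 0.5 mM testosterone in three media: one without carrier, one with cyclodextrin alone and one with tyloxapol alone. Each needs an inoculated flask lacking steroid and a sterile flask containing it.

Measure protein and subtract the matching steroid-free value to obtain net growth. Extract entire cultures, check for metabolites, and calculate removal as 1 − (testosterone in culture ÷ testosterone in sterile control).

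If all three are negative, repeat them with an additional organic substrate that supports your strain. Some bacteria remove a steroid only when fed something else, and may need a carrier as well.

Write the conditions beside each outcome, then decide about sequencing. Reproducible net growth plus removal in any one medium without extra substrate establishes sole-carbon use, and rules out a general inability to switch on the pathway. Complete removal without demonstrated growth on testosterone, or conversion to an accumulating product, is a different phenotype and would change your question.

If nothing happens anywhere, record metabolism as not detected under those conditions. Induction and missing enzymes then become sensible things to investigate. At that stage, compare cells on a nonsteroid substrate before and shortly after adding testosterone, cholesterol or no steroid, keeping the carrier matched.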